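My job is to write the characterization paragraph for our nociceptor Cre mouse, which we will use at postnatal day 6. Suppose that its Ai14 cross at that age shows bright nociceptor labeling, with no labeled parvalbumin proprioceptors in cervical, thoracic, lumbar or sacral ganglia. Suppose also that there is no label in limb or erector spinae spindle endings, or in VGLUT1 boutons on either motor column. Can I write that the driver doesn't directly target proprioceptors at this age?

The sentence would worry me if it rested only on leg muscles and lumbar counts. Trpv1-Cre shows why: it recombines in a subset of proprioceptors that express Trpv1 as embryos, innervate back muscles and contact median motor column neurons. The back subtype is a small minority at L3-L4, so a survey built around the hindlimb can pass while the trunk is affected. A driver for a different gene needs its own map, made at the age of the experiment.

Here, though, that map is the very evidence I would be describing. It covers thoracic ganglia, back muscle endings and the median column, which are the places where such a population would show itself. The bright nociceptors tell me that the reporter works. And because Ai14 stays on after recombination, cells that expressed Cre only as embryos would still be visible on day 6.

I have no reason to ask for more animals. I'll list the tissues examined and write that the driver does not directly target proprioceptors at postnatal day 6.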